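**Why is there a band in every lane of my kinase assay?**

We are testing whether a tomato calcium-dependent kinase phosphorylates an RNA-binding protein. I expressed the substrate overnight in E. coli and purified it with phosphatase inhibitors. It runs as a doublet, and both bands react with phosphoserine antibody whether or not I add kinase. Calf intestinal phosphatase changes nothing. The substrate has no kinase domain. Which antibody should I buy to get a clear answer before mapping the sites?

**Best answer**

Your antibody may be right. E. coli has kinases that can phosphorylate a plant protein on serine, threonine and tyrosine, and your inhibitors may have preserved that phosphate. It can resist calf intestinal or shrimp alkaline phosphatase, so your treatment does not prove nonspecific binding. Evidence on how widespread this is remains thin, but you can check your own tube.

1. Most importantly, establish a baseline. Blot untreated substrate and submit it for mass spectrometry with phosphorylation allowed on all three residues. Phosphopeptides would show that real phosphate is present.

2. Cut out the two bands separately. The lower one is not necessarily unmodified.

3. Keep to that batch for every comparison. Another purification, especially one without inhibitors, may start from a different level.

4. Try lambda phosphatase if you want less background, but blot again afterwards. It may clear one band and merely weaken another. Remove or inhibit it before the kinase goes in.

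5. If you can, switch to gamma-labelled radioactive ATP. Existing phosphate is then invisible, so fresh labelling can show even on modified substrate. Run controls without substrate, without kinase and with inactive kinase.

6. If you stay with blots, use unsaturated exposures and work out:

   Net signal = (phospho-signal / substrate) with kinase − (phospho-signal / substrate) without kinase.

   Believe an increase only if it repeats and needs both ATP and active kinase.

7. Submit treated and untreated samples for mapping together. Claim only sites that appear or grow, then check that mutating them reduces new labelling. You cannot say anything about regions with no peptide coverage.

Do not report the sites in the untreated sample as tomato regulatory sites, even if a predictor likes them. The plant may never use them.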